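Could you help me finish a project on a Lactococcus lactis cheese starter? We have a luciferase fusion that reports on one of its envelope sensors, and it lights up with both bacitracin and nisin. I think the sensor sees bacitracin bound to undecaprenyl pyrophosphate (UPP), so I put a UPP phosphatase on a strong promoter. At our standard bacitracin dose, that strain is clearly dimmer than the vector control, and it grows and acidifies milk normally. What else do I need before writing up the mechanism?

You need to show that changing UPP moves the bacitracin dose required for a response, while leaving the nisin dose alone. Overproducing a target-consuming enzyme can halve a reporter's output nonspecifically, even in healthy cells, so your dim strain is inconclusive for now.

At low occupancy, the complex concentration is about [drug][UPP]/Kd, where Kd is the dissociation constant. With more UPP, less drug should suffice. Here is my plan.

1. Delete the main UPP phosphatase so that UPP accumulates. This may give a cleaner answer than depletion. If you have a pathway model, check that neighboring intermediates should be spared.
2. Give the mutant, the overproducer and their controls a subinhibitory bacitracin series, reaching the plateau if possible. Include zero drug to see whether UPP alone signals. Read luminescence per OD at the earliest steady state.
3. Compare raw plateaus, then scale each strain from its own minimum to its own maximum.
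4. Fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare shared and separate EC50 fits with an extra sum-of-squares F test.
5. Repeat with nisin, which binds lipid II, and with a related sensor. These controls decide the matter. Normal growth cannot replace them, and neither can an inactive phosphatase, since catalysis itself may upset the pathway.
6. Complement the deletion. If the sensor regulates its own production, retest it under an independent promoter.

A shifted bacitracin EC50, with the same curve shape and unaffected controls, supports UPP dependence without proving binding. Lower plateaus across drugs, with overlapping scaled curves, indicate a general effect.

This approach rests on Bacillus subtilis, with modeled UPP pools, and other labs' results are mixed. Check in your starter that any shift appears in independent mutants and disappears on complementation.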